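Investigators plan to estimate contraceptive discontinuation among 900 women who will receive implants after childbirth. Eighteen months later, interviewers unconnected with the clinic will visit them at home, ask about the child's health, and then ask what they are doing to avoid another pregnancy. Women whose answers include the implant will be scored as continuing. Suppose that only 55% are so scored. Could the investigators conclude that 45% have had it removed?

In this design, silence is taken as evidence that something has stopped. Yet an open question can miss an arrangement that carries on without effort, probably because the respondent no longer sees it as an action. An implant placed eighteen months earlier fits that description, and a discreet user may also be slow to tell a stranger. Every such woman would be scored as a removal. Discontinuation would be overstated, and a well-accepted service might be judged a failure.

The 45% is therefore only the share who didn't mention an implant. Even long-acting clinic methods can go unreported until they are named, and in some settings prompting doubles their reported use. Findings vary between research groups, so the shortfall in this cohort has to be checked directly.

After the open question, interviewers should describe and ask about every method not volunteered, using the past month throughout. They should include women who report nothing and those who name something else, since a condom user may still have her implant. Keep the two answers separate, ask for insertion and removal dates, and compare interviewers before calculating discontinuation.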